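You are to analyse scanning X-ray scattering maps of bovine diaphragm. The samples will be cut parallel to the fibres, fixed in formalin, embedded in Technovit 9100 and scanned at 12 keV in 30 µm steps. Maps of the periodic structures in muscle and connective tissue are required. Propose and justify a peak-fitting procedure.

Model answer: The structures are observed only after chemical processing, which can disturb components unequally. In mouse amyloid plaques, paraformaldehyde and formic acid can leave one peptide undetectable and another almost unchanged, possibly through inadequate fixation. Here the two components are collagen and myofilaments, and fitting at native positions could falsely suggest that both are missing.

Limited evidence shows that this resin can extinguish collagen peaks, regardless of collagen's strength, while muscle peaks survive at about 1.4 times native q. The reason is unknown.

I would measure unprocessed and pre-embedding references, divide the native muscle positions by 0.7, refine these on summed equatorial sectors, and fit two Gaussians plus background per pixel. I would report the spacings as altered, and fit collagen only if summed meridional profiles showed a 64–67 nm period.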